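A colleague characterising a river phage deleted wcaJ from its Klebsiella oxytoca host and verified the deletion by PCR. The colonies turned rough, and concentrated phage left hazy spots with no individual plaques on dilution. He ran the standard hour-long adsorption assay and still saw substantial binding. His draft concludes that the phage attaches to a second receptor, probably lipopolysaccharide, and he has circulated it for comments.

Deleting one gene and assigning the leftover binding elsewhere is common practice, but it assumes that rough cells carry no capsular material. A ΔwcaJ strain can retain very large polysaccharide and bind most phage by an hour, when other rough mutants scarcely bind. The hazy spots could reflect an enzyme digesting that material.

I would ask for the wild type, ΔwcaJ and another capsule transferase mutant side by side. He should purify hot phenol–water extracts from roughly 10⁹ CFU apiece, run 12% SDS-PAGE, and look for alcian blue staining high in each lane. He should also silver-stain lipopolysaccharide.

Adsorption needs equal cell densities and both 10- and 60-minute samples, with the wild type stopped before progeny release. The calculation is 100 × (1 − free titre / time-matched cell-free titre).

A mutant that keeps lipopolysaccharide but barely binds would undermine his proposal. Binding without detectable polymer would justify double mutants. Not every laboratory sees residual polymer, so he should check before assuming either answer, then confirm with capsule antiserum and complementation.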